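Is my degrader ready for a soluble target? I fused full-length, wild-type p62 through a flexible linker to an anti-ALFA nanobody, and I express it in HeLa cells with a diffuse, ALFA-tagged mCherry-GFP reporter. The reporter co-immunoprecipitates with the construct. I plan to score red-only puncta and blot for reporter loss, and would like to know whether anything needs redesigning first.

Go ahead with that design.

Soluble targets become a concern when a degrader recruits p62 through a binder against p62 itself. Such a binder can break up the oligomers even from the UBA domain, far from the PB1 domain that drives assembly. Capture then relies on the cargo being dense enough to cluster LC3-interacting motifs. With that architecture, you would first check the binder by size exclusion against an assembly-defective mutant.

Your nanobody recognizes the reporter's ALFA tag, and p62 is attached covalently. Nothing in the construct is a p62-directed binder, so there is no reason to screen for that kind of disruption or switch to clustered cargo. A direct fusion is the usual positive control for these experiments.

Score red-only puncta, which appear as acid quenches GFP, and measure full-length reporter against a loading control. Include a fusion carrying an irrelevant nanobody to establish that targeting matters. Then check that bafilomycin A1 and loss of ATG5 each block the decrease. If they do, read it as autophagic degradation.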